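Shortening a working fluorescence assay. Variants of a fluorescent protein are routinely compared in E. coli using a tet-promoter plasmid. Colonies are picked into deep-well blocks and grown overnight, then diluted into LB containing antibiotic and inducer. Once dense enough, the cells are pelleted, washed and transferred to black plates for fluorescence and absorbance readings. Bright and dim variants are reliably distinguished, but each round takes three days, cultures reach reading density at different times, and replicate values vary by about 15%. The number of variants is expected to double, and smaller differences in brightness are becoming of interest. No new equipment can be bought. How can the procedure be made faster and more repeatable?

I would switch to a clear, defined medium and read every culture at a fixed stationary-phase endpoint without washing. This removes LB's background fluorescence, variable pellet losses and the need to catch each culture at the right density.

Pick colonies directly into 500 µL of M9 with 0.4% glycerol, 0.2% casamino acids, thiamine, antibiotic and your usual inducer, all from one master mix. Shake in deep-well blocks under breathable seals for 18 to 20 hours, protected from light. Next morning, dilute about tenfold into PBS in black, clear-bottom plates, allow a fixed hour for chromophore maturation, and read.

Subtract blanks, divide fluorescence by OD600, and normalise to the parent protein on each plate. Include a nonfluorescent control, fix the gain, and scatter four independent colonies per variant across positions.

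Run a familiar bright-to-dim panel both ways once, checking ranking and replicate variation. Induction from inoculation can favour poor expressers, so if scatter increases, keep the uninduced overnight and dilute it 1:100 into the inducing medium. Arrayed glycerol stocks make those starters quick to set up. Anhydrotetracycline present from the start can also slow cells carrying even an empty tet vector, so if cultures miss the endpoint while uninduced wells reach it, try adding it at about OD600 0.5, checking that this helps in your medium.

Retest close calls on another day. Whole-cell fluorescence also reflects expression and folding, so check finalists against protein amount if you need intrinsic brightness.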